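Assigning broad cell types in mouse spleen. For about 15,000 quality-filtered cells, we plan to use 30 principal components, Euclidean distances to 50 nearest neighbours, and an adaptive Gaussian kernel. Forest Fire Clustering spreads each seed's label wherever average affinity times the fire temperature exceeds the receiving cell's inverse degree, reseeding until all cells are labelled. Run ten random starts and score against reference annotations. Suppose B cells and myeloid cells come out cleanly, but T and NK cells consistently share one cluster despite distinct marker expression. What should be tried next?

I start from the spreading rule. A cell takes a label when average affinity times temperature exceeds its inverse degree, so a hotter fire crosses weaker connections. B cells and myeloid cells lie far from the other populations, whereas T and NK cells share much of their expression, with cytotoxic T and NKT cells lying between them. A fire that stops at the large gaps but crosses this smaller one would give exactly this result. Its consistency across ten starts points to the resolution setting, so more seeds are unlikely to help.

Could keeping only 50 neighbours be responsible? That discards most pairwise distances, but distant pairs would carry little Gaussian weight anyway. It would matter if the NK population were so small that its neighbourhoods had to fill up with T cells. At roughly 2 to 4% of splenocytes, I would expect 300 to 600 NK cells, comfortably more than 50. Most of their neighbours should therefore be other NK cells, and moderate changes in neighbour number should leave the broad structure intact.

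I also ask whether the principal components could have lost the distinction. Several hundred cells with a coordinated NK programme should be well represented within 30 components, and the distinct markers suggest the signal is there, so that seems unlikely too.

I would next lower the fire temperature on the same graph, trying perhaps three quarters, half and a quarter of the present value. I expect T and NK cells to separate, and would choose a range where that split is stable before the other populations fragment extensively. I would confirm it with Cd3d, Cd3e and Trac against Ncr1 and Klrb1c, alongside the reference annotations. If B or myeloid cells fragment first, I would keep their present labels and recluster just the T/NK group at a lower temperature.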